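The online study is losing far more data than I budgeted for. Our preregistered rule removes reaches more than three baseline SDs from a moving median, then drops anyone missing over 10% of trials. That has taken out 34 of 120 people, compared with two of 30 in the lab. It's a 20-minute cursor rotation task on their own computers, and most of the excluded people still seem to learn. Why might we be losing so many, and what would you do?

My best bet is that the rule is catching ordinary learning. Its threshold comes from baseline, but scatter rises early in adaptation, when people start re-aiming and planning noise appears to grow with the fast component of learning. A moving median can also miss sharp changes. Online mouse users can have very tight baselines, so your most precise participants may be the ones you're dropping.

Plot flagged trials against trial number, and compare baseline SD, device and frame rate between excluded and retained people. That should separate the main causes.

1. If flags cluster after rotation changes, or excluded people have small baseline SDs, the threshold is too tight. Use a robust local spread, such as 1.48 times the median absolute deviation over about 20 trials, with a floor of a few degrees. Don't let windows cross phase boundaries.

2. If flags track trackpads or low frame rates, reach angles are probably being measured from too few samples. Interpolate the angle at a fixed radial distance, and inspect some raw paths for finger lifts.

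3. If flags come in runs or late, with unusual reaction times, suspect lapses. Remove those trials but keep people who otherwise did the task.

4. If flags concentrate at particular targets, check angle wrapping and subtract each target's baseline bias.

Also check whether timeouts and unrecorded trials count towards the 10%, since those could use up most of the allowance.

I'd report the preregistered analysis, then a clearly labelled deviation using a revised rule on both the online and lab samples. Choose that rule without looking at your effect of interest, and timestamp an amendment before running it. Don't make apparent learning the criterion for keeping people, because that selects on your outcome. Losing 28% may itself bias the sample against explorers, so compare learning curves with and without them.

If no rule separates bad trials cleanly, keep everyone with valid recordings and use a mixed model with Student-t errors. Hold off on replacements until you know the cause, then pilot any changes on about 15 people.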